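Sodium cyanoborohydride and ammonium acetate will tag the ketones in river organic matter, so that a mass spectrometer can pick them out. A moderate dose works best. Pour in a large excess, and you get almost as little tagging as if you had skimped. Nobody knows why.

Now take peptide fibres that light can polymerise to reinforce a gel. Suppress their charge to make them assemble more strongly, and they can polymerise less, probably because the packing is wrong. In both cases, extra drive carries you over a peak.

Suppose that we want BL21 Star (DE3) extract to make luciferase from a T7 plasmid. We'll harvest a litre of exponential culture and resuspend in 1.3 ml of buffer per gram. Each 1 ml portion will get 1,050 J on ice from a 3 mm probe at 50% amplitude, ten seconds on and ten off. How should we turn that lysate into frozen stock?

Our reagent dose, our push towards assembly, is sonication energy. The analogy tells you to look for a peak, though it can't locate one. For this setup it lies near 540 J/ml, so we're at about double. Freeze straight after clarifying, as is customary for this strain, and we sacrifice luciferase.

Here, however, you can repair some of the loss afterwards. A warm incubation called run-off, unnecessary at 540 J/ml, restores activity after over-sonication, even for T7 expression. It may clear interfering material, but that is untested.

So add DTT to 3 mM and spin at 12,000 × g for ten minutes at 4°C. If you keep 1,050 J, incubate the supernatant for an hour at 37°C, spin again and flash-freeze. Better still, since recovery may be partial, stop at 540 J and freeze after the first spin.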